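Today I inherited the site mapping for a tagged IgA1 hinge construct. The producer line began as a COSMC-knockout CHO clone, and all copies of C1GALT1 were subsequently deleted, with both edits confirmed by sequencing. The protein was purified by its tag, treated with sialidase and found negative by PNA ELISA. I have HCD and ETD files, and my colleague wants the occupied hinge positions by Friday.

I should run the usual Tn search, setting HexNAc (+203.0794 Da) as variable on serine and threonine. The hinge is densely glycosylated, so I will set the modification cap high enough to cover all its possible sites.

The mention of COSMC did make me pause. When that chaperone is the only thing missing, some synthase might still fold, and a small amount of core 1 can show up by MS in PNA-negative protein. Not every lab sees it, so with the parent clone I would have included Hex1HexNAc1 (+365.1322 Da) and checked the spectra myself.

But this line has also lost every copy of C1GALT1. No alternative folding route can rescue an enzyme that is never made, so that concern does not apply. I have no reason to widen the search on that account or to request different cells.

I will place each GalNAc using ETD, list neighboring residues as ambiguous where coverage runs out, and confirm as always that my assignments fit the precursor masses. Then the map can go to my colleague.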